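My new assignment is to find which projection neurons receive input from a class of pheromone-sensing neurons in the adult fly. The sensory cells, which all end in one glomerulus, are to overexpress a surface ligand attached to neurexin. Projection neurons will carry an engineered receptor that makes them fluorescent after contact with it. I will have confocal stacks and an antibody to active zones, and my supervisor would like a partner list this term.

I could get a convincing overlap image and still hand over a wrong list. Neurexin fusions reach active zones, yet when overexpressed they can label neurons of other glomeruli. I suspect ligand on nonsynaptic membrane is chiefly to blame. Since the outcome varies among labs, I should test our stock before trusting or discarding it.

Uniglomerular neurons of other glomeruli give me ready-made non-partners. I will run our ligand and, separately, synaptobrevin and syndecan versions, which keep uniglomerular labeling within donor glomeruli but overlook some partners. With the receptor expressed broadly, I will count labeled uniglomerular cells inside and outside our glomerulus in 10–20 lobes each, plus driverless controls.

If outside counts exceed the controls, I will change domains or try a reduced dose and recount. If known partners are dark, I will stain for the receptor, add a second ligand copy and recheck specificity. If a ligand finds the partners with no excess outside, I will build the list with it and mark newcomers as candidates for electron microscopy or paired recordings.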